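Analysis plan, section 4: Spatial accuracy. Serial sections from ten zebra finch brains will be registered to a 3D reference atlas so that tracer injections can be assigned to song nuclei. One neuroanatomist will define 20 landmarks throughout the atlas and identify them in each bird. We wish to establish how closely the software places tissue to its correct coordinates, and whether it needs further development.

Quoting the landmark mismatch as software accuracy would charge the software for the neuroanatomist's mistakes, potentially overstating its error severalfold. Duplicate annotation would miss her consistent mistakes. We will therefore test both against known transforms.

1. We will cut a virtual series from the atlas at a representative tilt and spacing, perturb it with recorded rotations, shifts and warps from real registrations, and modify its contrast. Its true mapping to the atlas is G.
2. The production settings will be used to estimate the mapping T.
3. The blinded neuroanatomist will mark the unregistered series, selecting sections herself.
4. With a denoting the atlas landmark, s its true virtual position and h her mark, we will tabulate annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a| in micrometres.

Each bird's combined error will appear alongside, without subtraction. Values resembling annotator error will be read as the probable resolution limit of this evaluation. Much larger values will prompt inspection of overlays. Virtual algorithm error will be described as optimistic.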